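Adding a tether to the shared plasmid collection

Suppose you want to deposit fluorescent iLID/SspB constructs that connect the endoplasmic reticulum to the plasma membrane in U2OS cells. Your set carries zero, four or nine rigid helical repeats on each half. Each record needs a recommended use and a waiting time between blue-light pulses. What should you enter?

Do not copy one waiting time across the set. In U2OS cells, longer spacers give faster-forming, larger contacts that dissolve more slowly, with more left when imaging stops.

1. Record membrane fluorescence and baseline contact area fraction, A₀, before illumination, so that cells can be matched later.
2. Pulse the constructs identically. Follow at least five half-times of the slowest at non-activating wavelengths, because short movies define plateaus poorly.
3. Fit A(t) = P + (A_peak − P)exp(−kt), leaving the plateau P free so that lingering area does not distort the rate.
4. Calculate ln2/k and (P − A₀)/(A_peak − A₀). The first is the half-time, and the second corrects leftover area for peak size.
5. Compare all cells, then equally bright ones, as expression could contribute. If matching abolishes the difference, specify an expression range. If it survives, list individual waits and require baseline before restimulation.
6. Recommend zero repeats for reversibility. Recommend nine for admitting Kv2.1, or STIM1 after calcium store depletion, because shorter spacers partly or largely exclude both.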